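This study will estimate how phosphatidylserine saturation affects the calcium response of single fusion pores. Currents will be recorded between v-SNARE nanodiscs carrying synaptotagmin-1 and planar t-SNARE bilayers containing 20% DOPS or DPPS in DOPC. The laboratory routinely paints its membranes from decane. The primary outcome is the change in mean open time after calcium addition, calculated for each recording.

Painted membranes will be ineligible, because DPPS is too insoluble in decane to be delivered reliably. Substituting DOPS would erase the packing difference under test. For both groups, we will mix 5 µL of 30 mM lipid in water with 1 µL of t-SNARE liposomes and vacuum-dry it over the aperture for 60 minutes. We will then add trans buffer, press it through the plug, fill the cis chamber, and reseal with a brush dipped in plain decane. Final composition will be reported as nominal, since sealing cannot confirm it.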